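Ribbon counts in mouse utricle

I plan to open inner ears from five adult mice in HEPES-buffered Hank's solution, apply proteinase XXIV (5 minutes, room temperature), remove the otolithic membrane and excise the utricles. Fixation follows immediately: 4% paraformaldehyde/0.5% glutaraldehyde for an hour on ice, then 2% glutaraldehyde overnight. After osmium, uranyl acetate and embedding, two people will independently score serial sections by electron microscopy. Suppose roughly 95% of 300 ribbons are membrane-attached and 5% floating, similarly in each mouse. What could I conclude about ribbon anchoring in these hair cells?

Let's start with what we are comparing. We have about 285 attached ribbons and 15 floating ones in fixed tissue, and we want that to represent the living utricle. Between the two lie dissection, protease and fixation. Every mouse gets the same treatment, so agreement among mice cannot cancel a preparation artefact, and neither can agreement between scorers.

Could the preparation move ribbons? The protease acts outside the cells for five minutes, mainly at the exposed apical surface, whereas ribbons are anchored inside the basolateral membrane. Direct digestion of their anchors is therefore unlikely. The minutes of handling before fixation could stress cells and release a few, which might matter to a figure as small as 5%. To overturn the main finding, though, handling or fixation would have to dock a large floating population neatly at active zones. We have no good reason to expect that from a brief dissection and aldehyde fixation.

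Next, we should ask whether the two classes are equally easy to recognise. In a single section, an attached ribbon can appear to float because its anchor lies in another plane. Serial sections largely remove that error, provided we follow each ribbon completely. We might also overlook floating ribbons away from synapses, but they are dense, vesicle-ringed bodies, and we would have to miss about three quarters of them for the true fraction to approach 20%. That is unlikely if we search the cytoplasm as well as the membrane.

So we can conclude that the great majority of ribbons in these adult utricular hair cells are anchored at the membrane, with a small unattached minority, roughly 3 to 8% allowing for counting error. We shouldn't treat that minority as an exact value in life, since handling may contribute to it, and these static images don't tell us how strong or long-lived the attachment is.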